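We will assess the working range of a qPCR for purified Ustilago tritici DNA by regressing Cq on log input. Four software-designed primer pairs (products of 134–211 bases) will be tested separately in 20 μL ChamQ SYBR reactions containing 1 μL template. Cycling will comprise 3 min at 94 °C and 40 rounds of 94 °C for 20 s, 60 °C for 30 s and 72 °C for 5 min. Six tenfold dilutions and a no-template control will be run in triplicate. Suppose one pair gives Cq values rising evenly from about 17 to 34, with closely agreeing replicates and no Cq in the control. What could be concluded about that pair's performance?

Six tenfold dilutions span five log intervals, so a rise from Cq 17 to 34 gives a slope of about −3.4 cycles per log of input. Efficiency is 10^(1/3.4) − 1, or roughly 97%. The even spacing argues against inhibition at the concentrated end, and the close replicates at the dilute end suggest that you have not yet reached the point where sampling a few molecules dominates.

The five-minute extension stands out, since products of 134 to 211 bases need only seconds. It stretches the run to about four hours and could wear down the polymerase or give side products more opportunity to form. However, Taq is very stable at 72 °C, and your total time at 94 °C is only about 16 minutes. Enzyme loss large enough to matter would widen the spacing between the last dilutions, which you do not see. The long step costs time without evidently harming the curve.

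SYBR also reports any double-stranded product, so primer dimers could masquerade as target at low input. To distort the range they would have to appear by about cycle 34, compressing the final intervals and probably showing in the no-template wells. Your control stays negative through 40 cycles and the spacing holds, so that is unlikely. A melt curve and a band of the expected size would provide the usual confirmation of the product.

You can conclude that this pair quantifies purified U. tritici DNA with good repeatability and about 97% efficiency across the full 100,000-fold range tested, under these cycling conditions. The lowest dilution is the lowest input shown to work, and the actual detection limit may lie below it. Discrimination from related fungi and performance in seed or plant extracts are separate questions that this series does not address.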